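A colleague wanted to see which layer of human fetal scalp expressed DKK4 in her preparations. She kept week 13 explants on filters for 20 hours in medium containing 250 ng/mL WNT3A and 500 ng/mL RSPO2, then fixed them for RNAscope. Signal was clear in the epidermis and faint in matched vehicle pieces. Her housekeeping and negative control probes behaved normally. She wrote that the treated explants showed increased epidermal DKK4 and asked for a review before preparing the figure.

Most people would begin by counting dots per epidermal cell in treated and vehicle sections, and that is the right approach here. DKK4 causes difficulty when someone expects the mouse placode pattern in uncultured human fetal skin, where it lies below the reach of in situ staining. Her tissue spent 20 hours with WNT3A and RSPO2, which induce the gene. Clear signal is expected, as is the faint signal from culture alone.

She should finish the analysis normally. She can image both conditions at identical settings, outline the epidermis using the counterstain, and score coded slides against the negative control background. Fields should be averaged within each explant, and treated and vehicle pieces compared within each donor, with donors serving as the replicates.

There is no unexplained blank to investigate and no reason to add another probe validation experiment. Her claim concerns the epidermis of treated explants, so it needs no separate placode marker either. I would approve the wording and ask only that the legend give the culture conditions.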